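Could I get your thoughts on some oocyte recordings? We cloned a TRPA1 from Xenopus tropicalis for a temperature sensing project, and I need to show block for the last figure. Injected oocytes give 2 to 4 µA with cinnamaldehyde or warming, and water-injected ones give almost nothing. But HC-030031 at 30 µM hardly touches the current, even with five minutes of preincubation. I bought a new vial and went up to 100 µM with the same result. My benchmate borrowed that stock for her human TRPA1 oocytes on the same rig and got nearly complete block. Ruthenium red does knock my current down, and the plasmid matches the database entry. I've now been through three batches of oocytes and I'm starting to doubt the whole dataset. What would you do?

Your data are very probably fine. Xenopus tropicalis TRPA1 is insensitive to HC-030031, and your controls fit that: the current depends on injection, responds to two appropriate stimuli and is blocked by ruthenium red, while the same stock blocks the human channel. Block depends partly on human N855, in the S4 to S5 linker, and the frog channel has a different residue there.

I'd stop troubleshooting the drug and finish the figure this way:

1. Use ruthenium red as your blocker, starting at 10 µM and going to 30 µM if block is incomplete. Test it against both cinnamaldehyde and warming in about six to eight oocytes from at least two frogs. Hold at around −60 mV, because its block is voltage dependent and strongest on inward current.
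2. Control for desensitisation, which can easily pass for block. Compare first responses in separate blocker and vehicle groups, or apply the blocker during a response and compare with the time-matched vehicle decay. This matters especially for heat, where repeat responses can shrink considerably. Show recovery on washout if you can get it.
3. Include the water-injected oocytes under identical stimuli. Ruthenium red is nonselective, so these are what tie the current to your clone.
4. Show HC-030031 on frog and human TRPA1 side by side, with the same agonist and protocol. That turns the failed block into a demonstration of the species difference, and your existing recordings may supply half of it.

I wouldn't buy A-967079 or AP-18 as a substitute, since they are also ineffective on the frog channel. If a reviewer insists on more specific evidence, you could mutate the frog residue corresponding to N855 to asparagine and test for increased HC-030031 sensitivity, though you may get only partial block. For a temperature sensing paper, the four steps above should be enough.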